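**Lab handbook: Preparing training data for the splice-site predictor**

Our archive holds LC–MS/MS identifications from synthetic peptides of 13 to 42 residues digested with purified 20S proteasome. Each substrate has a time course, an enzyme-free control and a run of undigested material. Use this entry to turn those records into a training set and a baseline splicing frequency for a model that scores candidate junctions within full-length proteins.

These records arise as the proteasome cuts a substrate and sometimes joins two fragments. Releasing an end fragment takes one cut, while releasing an interior fragment takes two. This is probably why about half of end-containing products are spliced, compared with roughly 13% of the rest. The spliced share therefore tends to fall with length, although possible pairings multiply. A model trained on everything would inherit an inflated baseline and learn where we happened to start and stop each synthesis.

1. **Select an early time point, such as two hours, and subtract control products.** This limits product re-entry and removes background.
2. **Exclude junctions found in faulty precursors.** Search the undigested run, especially for deletions and with hydrophobic substrates. Digested impurities can resemble spliced products while being absent from enzyme-free controls.
3. **Verify key products with independently synthesized substrate.** A product peculiar to one batch may be an artifact.
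4. **Classify every unique product.** It is terminal if it carries the substrate's first or last residue, in either partner if spliced. Otherwise it is internal. Flag ambiguous mappings so that they do not blur the classes.
5. **Record three fractions per substrate.** T is the spliced fraction of terminal products, I is that of internal products, and w is the fraction of products that are terminal. The pooled share, wT + (1 − w)I, can change through w alone.
6. **Train on internal products and use I as the baseline.** This matters most, because protein interiors lack our artificial ends. Be prepared to lose about 70% of spliced identifications.
7. **Fill gaps with long substrates.** They supply more interior. Forecast their share using w from a pilot, with T = 0.5 and I = 0.13 as defaults.
8. **Plot all three fractions against length.** The mechanism is inferred, so check that w falls while T and I stay roughly level. Otherwise use length-specific values. Obtain intervals by resampling whole substrates.

The baseline depends on our pipeline and only approximates proteins, where the terminal/internal split is unconfirmed. It estimates neither molar yield nor HLA presentation.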